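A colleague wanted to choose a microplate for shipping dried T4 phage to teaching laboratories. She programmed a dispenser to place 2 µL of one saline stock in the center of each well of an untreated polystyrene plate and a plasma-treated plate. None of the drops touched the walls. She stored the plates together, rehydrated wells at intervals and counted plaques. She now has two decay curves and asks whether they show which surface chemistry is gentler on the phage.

Dried virus tends to stay detectable longer when more infectious units occupy each square millimeter of wetted surface. Her dispenser equalized dose, but drops bead on untreated polystyrene and spread on treated plastic. A 2 µL drop covers about 2.5 mm² at a contact angle of 100° and 12 mm² at 20°, so geometry alone could favor the untreated plate.

She should photograph drops beside a scale and calculate density as concentration × volume / footprint, ignoring the size of the well floor. The repeat should put equal doses and volumes over equal areas. If the liquid retracts, she can instead load each plate's stock at target density × footprint / drop volume, reporting the unequal doses and drying times.

Both plates should start several logs above detection and include a tenfold lower density. She can then plot log time to a common detection limit against log density. Separation at matched density would suggest a surface effect beyond spreading. Support for this approach comes from glass, so the diluted wells also check whether it carries over to plastic.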